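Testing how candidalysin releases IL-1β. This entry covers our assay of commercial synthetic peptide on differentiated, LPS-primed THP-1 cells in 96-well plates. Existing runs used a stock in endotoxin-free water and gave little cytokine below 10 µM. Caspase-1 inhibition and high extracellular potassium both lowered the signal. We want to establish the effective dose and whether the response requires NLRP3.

1. Replace the stock by dissolving dry candidalysin in neat DMSO to 1 mM (302 µL per net mg). Water leaves microparticles that mask activity and can themselves stimulate NLRP3. Warming and vortexing will not clear them.
2. Make 100× standards in DMSO, dilute each fiftyfold in serum-free medium, and mix 50 µL with the 50 µL in each well. Controls need the same 1% DMSO, which the cells must tolerate.
3. Read IL-1β and LDH at three hours over 0.1–10 µM. Concentrate on 1 µM and below, since higher doses can yield less cytokine, probably through toxicity.
4. Look for microparticles at 200×, with vehicle and soluble peptide for reference, before interpreting any inhibitor.
5. Give 2 µM MCC950 an hour before each preparation and a nigericin control. Dependence seen only with particles points to an artefact.
6. Blot for 17-kDa IL-1β to verify maturation.

Reports from other groups conflict, so confirm the solvent effect with your batch. The outcome does not settle what secreted candidalysin does during infection.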